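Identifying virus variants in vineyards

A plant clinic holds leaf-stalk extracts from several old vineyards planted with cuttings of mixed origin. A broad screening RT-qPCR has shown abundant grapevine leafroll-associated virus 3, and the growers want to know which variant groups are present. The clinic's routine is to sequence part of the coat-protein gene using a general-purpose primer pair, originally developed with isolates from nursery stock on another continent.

A general-purpose pair may miss variants absent from its original validation, even in heavily infected vines. Repeating the reaction leaves the mismatches in place. Instead, align recent regional sequences group by group, and give each group its own pair spanning roughly 200 informative bases. Favour exact 3′ matches, and relocate poorly fitting primers before adding degeneracy. Combine the pairs in one RT-PCR, starting at 0.2 µM per primer, then sequence, using deep sequencing for mixed infections. The gain in vines is uncertain, so verify recovery with known positives from every group.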